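Warming a membrane protein to 65°C in the detergent SDS can drive most of it into one sharp aggregate band. Sitting just above the predicted mass on a blot, this band invites the label "glycosylated", although added sugar doesn't explain the shift. More generally, a method vigorous enough to take molecules apart may give them new forms that imitate familiar modifications.

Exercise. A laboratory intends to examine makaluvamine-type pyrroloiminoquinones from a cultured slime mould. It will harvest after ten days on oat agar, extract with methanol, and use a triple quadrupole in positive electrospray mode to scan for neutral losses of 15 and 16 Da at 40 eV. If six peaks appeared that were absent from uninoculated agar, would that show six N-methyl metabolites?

Solution. The scan sees molecules only after forceful treatment, which may change their connections before pieces leave. The collision cell stands in for the heated tube, and apparent methylation for apparent glycosylation. The agar blank cannot settle this, since a real metabolite can give a misleading fragment.

On a QToF at this energy, pyrroloiminoquinones without methyl groups can lose •CH₃ and CH₄, probably by rearranging their ring system. The evidence is narrow, but gives reason to suspect that six would be an overestimate on this instrument too.

The laboratory would have six candidates, because these losses do not prove N-methylation. It should inject methyl-free makaluvamine I beside N-methyl makaluvamine A: a response from both would show that the scan cannot distinguish them. It should then obtain accurate precursor masses and full fragment spectra, reserving "putative N-methyl" for reference matches or for compounds whose formula and class-specific fragments both carry an additional CH₂, as when the protonated core shifts from m/z 188.0818 to 202.0975.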